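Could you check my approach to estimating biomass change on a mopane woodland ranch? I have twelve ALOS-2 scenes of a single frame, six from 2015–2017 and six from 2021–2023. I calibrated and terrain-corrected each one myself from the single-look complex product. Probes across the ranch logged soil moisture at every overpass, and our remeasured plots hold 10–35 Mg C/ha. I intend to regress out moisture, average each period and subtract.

Your approach suits these data. Moisture regression can disappoint with annual mosaics, which join paths from different dates. Their stripes may follow moisture only weakly, probably partly because the provider has already adjusted them, so one screens year pairs for outlying path combinations and downweights the years responsible. You processed one frame yourself, so you have neither path joins nor mosaic adjustments. Go ahead as follows.

1. Coregister the scenes and extract backscatter at plots whose measured biomass barely changed.
2. Fit backscatter in dB = plot intercept + b × soil moisture. Using stable plots keeps real growth out of the slope.
3. Subtract b × (moisture − reference moisture) from each scene, using one reference throughout.
4. Convert to linear power, average within periods and apply your plot biomass calibration.
5. Subtract early biomass from late and divide by the years between mean acquisition dates.

Check that stable plots withheld from the fit show little change and no remaining moisture trend. Include both regression and calibration errors in your uncertainty.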